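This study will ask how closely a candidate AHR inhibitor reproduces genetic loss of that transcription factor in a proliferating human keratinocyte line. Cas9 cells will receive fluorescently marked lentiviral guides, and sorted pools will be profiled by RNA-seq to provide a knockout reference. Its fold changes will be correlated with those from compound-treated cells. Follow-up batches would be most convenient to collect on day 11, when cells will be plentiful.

1. Collect the primary knockout reference on day 4 after infection. A reference taken only on day 11 could have lost its signature, making on-target drug effects appear off-target. Gata3 knockout pools of mouse Hoxb8-FL progenitors respond clearly on days 3–5 and no longer do so from day 7. Laboratories differ in their findings, and we will test whether this applies to keratinocytes.

2. Adjust for survival or protein stability. Should AHR be essential in this line, collection will precede the drop in viability, with day 2 a usable option of unproven advantage. Should abundant protein persist in edited cells on day 4, collection will directly follow its depletion.

3. Use three guides with eight replicates each. Non-targeting and safe-locus controls will be infected and sorted in parallel for every time point.

4. Define responsive genes by adjusted P below 0.1 and absolute log2 fold change above 0.2. These permissive thresholds allow for dilution, as frameshifts may account for no more than half of the alleles in sorted cells.

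5. Sort the same cultures again on day 11. For both dates, estimate the frameshift fraction by deep sequencing and calculate expression changes against safe-locus cells of the same age.

6. Interpret the comparison by fixed rules. A response of undiminished strength will qualify day 11 for AHR in this line. If response and frameshifts fall together, we will suspect overgrowth and retain the early harvest. If the response falls while frameshifts are stable, we will again retain it, and consider compensation only after confirming protein loss. If neither date shows a response, protein measurement will precede any interpretation.

7. Correlate the compound's fold changes with the early reference. Follow-up batches will also be collected early unless day 11 qualifies under step 6.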